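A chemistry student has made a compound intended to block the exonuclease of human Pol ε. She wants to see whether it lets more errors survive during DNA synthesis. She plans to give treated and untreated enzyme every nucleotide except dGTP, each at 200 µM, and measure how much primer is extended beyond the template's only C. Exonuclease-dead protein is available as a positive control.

**1. Would a successful inhibitor stand out?**

Probably not. Untreated enzyme already crosses C, chiefly by adding A, roughly as often as enzyme with no proofreading.

**2. What should she change?**

She should make the unique base A, G or T, leave out its partner, keep 200 µM dNTPs and use several hundred DNA molecules per enzyme. Inhibition should then raise full-length product as a share of full-length plus stalled product.

**3. What must she verify?**

Reports disagree, so she should check that untreated and exonuclease-dead controls differ on her template.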